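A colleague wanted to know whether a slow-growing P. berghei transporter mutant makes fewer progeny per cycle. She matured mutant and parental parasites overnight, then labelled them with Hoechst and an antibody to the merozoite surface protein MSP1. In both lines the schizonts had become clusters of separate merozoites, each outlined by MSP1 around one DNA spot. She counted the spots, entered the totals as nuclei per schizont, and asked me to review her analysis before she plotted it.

Her count is appropriate. DNA spots can overstate nuclear number when a schizont arrests before segmentation. Chromosomes separate inside an intact nuclear envelope, and the last nuclear division happens as the daughters form, so a stalled cell may hold several spots within one nucleus. Such cells would call for separate tallies of Giemsa nuclei and Hoechst foci.

Here, both lines have finished segmenting. Every spot sits in its own outlined merozoite, which holds one nucleus with one genome. The spot total therefore gives the number of nuclei and the number of progeny, and a parallel Giemsa series would add little.

She should go ahead and plot the distribution for each line, comparing them across independent cultures. The ordinary precautions apply: she should code the slides, focus through each cluster to catch overlapping daughters, and exclude burst or multiply infected red cells. If the mutant totals are consistently lower, she can report fewer merozoites per schizont. If they match the parent, she should look elsewhere in the cycle for the slow growth.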